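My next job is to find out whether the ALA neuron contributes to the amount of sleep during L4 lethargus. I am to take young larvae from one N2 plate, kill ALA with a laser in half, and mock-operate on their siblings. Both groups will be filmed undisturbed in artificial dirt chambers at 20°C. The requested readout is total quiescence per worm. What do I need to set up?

I should consider whether anything besides ALA will differ between these groups. Totals can mislead when the stock *ceh-17(np1)* strain IB16 stands in for loss of ALA function, because its genetic background hides a quiescence deficit that emerges on outcrossing. Here, though, every animal is an N2 sibling from the same plate. Operated and control worms share a background, so there is nothing to cross out and no strain difference to genotype. The ordinary comparison fits the question.

1. I'll assign larvae at random to ablation or mock treatment. Both groups will get the same mounting, anesthetic and time on the slide, so that handling doesn't become a second treatment.
2. I'll let them recover on the same food and confirm that ALA is gone in the operated animals. I'll set exclusion rules for failed ablations and collateral damage before seeing any sleep data.
3. I'll load worms individually before lethargus, mix the groups across chamber positions, and include both in every session. Recording will cover the whole of lethargus at one frame every 2 seconds.
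4. With treatment labels hidden, I'll score a worm as quiescent when it moves less than 1% of its body size between frames. Quiescent runs lasting more than 6 seconds will be sleep bouts, and the remaining periods will be motion bouts.
5. I'll define the start and end of lethargus the same way for all animals, sum quiescence for each, and estimate the difference between groups with a confidence interval. The worm is the replicate, and I'll account for recording day.

Lower totals after ablation would support a contribution from ALA. Similar totals with a narrow interval would argue against a large effect on sleep amount under these conditions. I'll book the laser and compare total quiescence as requested.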